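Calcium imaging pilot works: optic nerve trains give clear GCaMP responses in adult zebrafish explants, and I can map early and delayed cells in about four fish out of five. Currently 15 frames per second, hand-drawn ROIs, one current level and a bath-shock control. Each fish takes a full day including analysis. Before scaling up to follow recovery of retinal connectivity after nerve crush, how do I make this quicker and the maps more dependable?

Automate the ROIs first, using Suite2p for registration and detection, checked against your hand-drawn sets. Segment anatomically with Cellpose so that silent cells still count after crush.

Replace the single current with four or five levels spanning threshold to saturation, with about eight interleaved trains each, 20 to 30 seconds apart. Otherwise, poor electrode contact can masquerade as poor recovery. Crop to reach 30 frames per second if signal allows, and keep early or delayed labels only where odd and even trials agree.

Keep the bath-shock control, but it can't exclude nerve stimulation changing a cell's own excitability. Before calling the maps connectivity, test early and delayed responses with gap-junction and synaptic blockers in a few fish. Surviving responses may be intrinsic, or incompletely blocked.

Finish with high potassium to distinguish unhealthy tissue from failed stimulation. Standardize suction electrode fit and position relative to the crush, since only stimulation on the brain side tests regrowth. Include shams, and batch the analysis overnight.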